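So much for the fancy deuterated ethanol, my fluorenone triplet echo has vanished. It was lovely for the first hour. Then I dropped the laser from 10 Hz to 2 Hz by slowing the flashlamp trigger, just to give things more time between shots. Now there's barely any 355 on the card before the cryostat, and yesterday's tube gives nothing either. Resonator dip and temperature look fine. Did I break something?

Probably not, and your ethanol is very unlikely to be at fault. Slowing the flashlamps changes the thermal lens in the Nd:YAG rod. A laser aligned for 10 Hz can then have the wrong divergence and pointing, and the 355 nm conversion collapses. That would explain both the dim card and yesterday's tube.

Put the lamps back to 10 Hz and allow 20 to 30 minutes to settle, leaving the mirrors and crystals alone. Check the UV with a power meter, then look for the echo with your original settings.

To get 2 Hz, keep the lamps at 10 Hz and fire the Q-switch on every fifth flash, using the laser's divider or your delay generator. Trigger the spectrometer from the divided Q-switch signal so you don't average dark shots, and recheck the pulse energy before exposing the sample.

If the UV stays weak at 10 Hz:

- Check the lamp to Q-switch delay against its original value, since changing the trigger may have shifted it.
- If the 532 nm output is healthy, gently retune the tripler once warm, noting its starting position.
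- If the 532 or 1064 nm output is also low with correct timing, or the beam has new hot spots, stop and call whoever services the laser. Running off the design rate can occasionally damage optics.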